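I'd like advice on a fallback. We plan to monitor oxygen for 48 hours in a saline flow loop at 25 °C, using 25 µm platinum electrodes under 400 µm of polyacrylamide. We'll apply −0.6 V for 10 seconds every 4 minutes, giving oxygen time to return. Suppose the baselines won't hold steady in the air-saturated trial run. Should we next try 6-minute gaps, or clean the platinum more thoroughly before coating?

Either way, you would still be running a reaction under the same patch of gel hundreds of times. A probe that is slightly changed by each use keeps a running total, and a rest long enough to restore its surroundings may do nothing to restore the probe.

Platinum under thick pHEMA behaves like this. Its current grows by roughly 65% a day with 2-minute pulsing, against about 3% with hourly pulsing, perhaps because reaction intermediates alter the polymer. For your gel and pulse settings, that is only a suspicion. If it applies, you'd see a false oxygen rise, and going from 720 pulses to 480 would leave most of it in place.

I would next test a much smaller pulse count. Run at least three fresh sensors every 4 minutes and three hourly, for the full 48 hours, in protein-free saline at constant oxygen and temperature. Average the end of each pulse and regress its magnitude against time. For each group, calculate the percentage drift per pulse as k = 100 × slope × interval / initial magnitude.

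If pulse count is responsible, the hourly group should drift far less, while giving a similar k. In that case, to stay within 5%, space your readings at least k × 2,880 / 5 minutes apart.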